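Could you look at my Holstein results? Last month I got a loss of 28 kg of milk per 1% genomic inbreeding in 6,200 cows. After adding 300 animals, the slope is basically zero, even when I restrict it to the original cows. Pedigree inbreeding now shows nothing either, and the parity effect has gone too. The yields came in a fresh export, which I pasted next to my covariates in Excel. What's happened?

Almost certainly the yields are no longer lined up with the right cows. The fresh export probably came in a different order, or the 300 new animals were interleaved, and pasting matched them by position. Parity has a large effect on yield, so losing it along with both inbreeding effects points to a scrambled outcome. Restricting to the original cows wouldn't help, because they now have other cows' yields.

The quickest check is to match last month's file to the current sheet by cow ID and plot old yield against new for the original 6,200. They should be nearly identical. A shapeless cloud means misalignment, which you can confirm by looking up ten cows in the untouched export, taken from the top, middle and bottom of your sheet.

To fix it, rebuild from the source files and join on ID, using left_join in R or an exact-match XLOOKUP in Excel. Don't try to rescue the sheet by sorting it. Import IDs as text, since Excel drops leading zeros and alters numbers longer than 15 digits, and check for duplicate and unmatched IDs. If cows have several records, join on both ID and lactation number.

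If the sheet does agree with the export by ID, the export itself has probably changed. Check that it holds the same trait and lactations as before. Mature-equivalent yields, for example, would remove most of the parity effect, though they shouldn't erase inbreeding depression. Also look for incomplete lactations and missing values coded as 0 or 99999. If that reveals nothing, ask for a new export with last month's settings.

Once rebuilt, run the original cows first. You should recover the parity effect and a loss of about 28 kg per 1%, which is plausible for Holsteins. If you don't, run the current script on last month's file to see whether the code has changed. Then add the 300, which should move the slope only slightly.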